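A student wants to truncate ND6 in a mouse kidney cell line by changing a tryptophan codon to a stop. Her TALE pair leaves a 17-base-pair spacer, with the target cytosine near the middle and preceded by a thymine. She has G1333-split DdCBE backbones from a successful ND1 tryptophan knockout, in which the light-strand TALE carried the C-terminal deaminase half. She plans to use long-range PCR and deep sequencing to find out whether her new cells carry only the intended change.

**Question 1. Which strand carries her target?**

It is the light strand. Tryptophan-to-stop editing acts on the noncoding strand, and ND6 is the only mouse mitochondrial protein whose coding sequence lies on the heavy strand.

**Question 2. Should she copy the ND1 arrangement?**

No. Orientation influences which strand is edited, and copying it would favour the wrong one. G1333-C belongs on the TALE recognizing the strand opposite the cytosine. She should put it on the heavy-strand TALE and put G1333-N on the light-strand TALE. Evidence for light-strand targets is thin, so she should also build the reciprocal and sequence sorted cells after a week.

**Question 3. How can she assess and reduce editing elsewhere?**

She should divide the mean cytosine-to-thymine frequency at non-target positions by that in untreated cells. If the ratio is well above one, she can lower expression with a hammerhead ribozyme between the stop codon and polyadenylation signal, T2A linkage of the monomers, or both. This can bring off-target editing to about background, but she must recheck target editing.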